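The reagent N-ethylmaleimide is meant to preserve a cell's free cysteine for measurement by capping it. However, it also pulls cysteine out of a reversible complex with pyruvate and caps that too, so free cysteine reads high. Generally, a procedure that merges two pools cannot report either alone.

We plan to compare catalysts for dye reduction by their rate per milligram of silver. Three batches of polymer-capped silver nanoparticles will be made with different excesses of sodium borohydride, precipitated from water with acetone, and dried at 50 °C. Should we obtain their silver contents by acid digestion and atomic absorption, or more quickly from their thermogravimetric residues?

One option lumps materials together, and a lumped amount exaggerates whichever ingredient it is named for.

- The wanted quantity, free cysteine, matches silver.
- The merging step, capping, matches burning down to a residue.
- The unwanted addition, bound cysteine, matches leftover salt.

Too large a silver figure makes the rate per milligram too small, and unequal salt contents could reorder the catalysts.

Choose digestion. Acetone can precipitate sodium borate, the product of spent borohydride, together with the particles. It remains after the polymer burns, so even a steady residue is just an upper bound on silver. Repeated water/acetone washing does not guarantee its removal, and no fixed correction applies. Dissolve a weighed portion of every batch in nitric acid, measure its silver, and divide each rate by the silver actually added.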